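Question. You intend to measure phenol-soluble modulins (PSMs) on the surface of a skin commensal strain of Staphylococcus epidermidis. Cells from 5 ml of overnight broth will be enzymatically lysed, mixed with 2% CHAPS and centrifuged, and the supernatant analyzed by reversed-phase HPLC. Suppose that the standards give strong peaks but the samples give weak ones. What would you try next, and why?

Model answer. Only the liquid left after centrifugation reaches the instrument. Whenever a target clings to material that sediments, the liquid understates its abundance. In worm homogenates, for example, even a gentle spin removes membrane-bound proteins, so a protein can seem depleted when it has merely moved.

Here, peptide could be leaving with the broken cells, and I might wrongly call the strain poor in surface PSM. In S. aureus, lysis before CHAPS recovers less than a CHAPS wash of intact cells, possibly through adsorption to released proteins or lipids. For S. epidermidis, this is only a suspicion.

I would therefore try omitting lysis. I would split one pellet and extract intact and lysed portions with 2% CHAPS, each with and without a known peptide spike added before centrifugation. Recovery is the spiked result minus the unspiked result, divided by the amount added, and should be lower in the lysate if the suspicion is right. I would measure surface PSM from intact cells and would not call the cleared lysate a total.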